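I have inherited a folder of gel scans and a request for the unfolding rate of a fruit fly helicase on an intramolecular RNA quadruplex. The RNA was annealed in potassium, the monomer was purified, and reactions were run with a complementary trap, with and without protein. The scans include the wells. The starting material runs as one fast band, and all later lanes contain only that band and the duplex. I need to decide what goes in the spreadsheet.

Trapped duplex looks the same whether it came from an intramolecular or an intermolecular quadruplex. When both are present, product can rise while the intramolecular fold stays intact, and I would have to follow that fold's own share of the lane. But my starting material is all monomer, and no intermolecular band appears later, so the duplex has only one source. I will use the ordinary ratio, duplex/(duplex + monomer), fit its time course for an apparent rate, and compare it with the protein-free series.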